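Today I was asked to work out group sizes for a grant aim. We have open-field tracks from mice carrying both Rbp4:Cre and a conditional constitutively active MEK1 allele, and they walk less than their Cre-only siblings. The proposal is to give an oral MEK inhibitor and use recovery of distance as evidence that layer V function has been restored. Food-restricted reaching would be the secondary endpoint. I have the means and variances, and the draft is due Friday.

Rbp4:Cre is active in liver too, and these mutants have enlarged livers. Their inactivity could be systemic, although that is untested. An oral inhibitor also reaches the liver, so no sample size would make recovered distance demonstrate cortical rescue. Before calculating anything, I will propose checking livers and testing whether local cortical delivery of Cre-dependent MEK1 lowers distance at all.

The secondary endpoint needs changing as well, because even mild chronic restriction can kill this genotype. I will specify free feeding except for 2-4 hours before each daily 5-minute session.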